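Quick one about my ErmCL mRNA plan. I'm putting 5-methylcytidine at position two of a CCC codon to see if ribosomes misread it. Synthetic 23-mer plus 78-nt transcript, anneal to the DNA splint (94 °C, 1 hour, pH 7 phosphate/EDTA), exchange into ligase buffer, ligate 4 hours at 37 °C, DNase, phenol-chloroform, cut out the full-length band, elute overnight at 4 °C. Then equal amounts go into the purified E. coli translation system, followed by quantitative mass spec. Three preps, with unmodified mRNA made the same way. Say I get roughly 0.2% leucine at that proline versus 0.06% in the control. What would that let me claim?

Heat deaminates unpaired cytidine to uridine, and 5-methylcytidine converts a few times faster, giving 5-methyluridine. Either change at position two makes your codon read as CUC, ordinary leucine. An hour at 94 °C should convert very roughly 0.05–0.1% of C and 0.2–0.3% of methyl-C, which is about the size of both your numbers. The control cannot cancel this because the rates differ, gel purification won't remove it, and all three preps would reproduce it.

So you could claim more leucine, but not misreading. Anneal fresh RNA for a couple of minutes at 65–70 °C, check for 5-methyluridine by nucleoside LC-MS, and see whether the excess leucine survives.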